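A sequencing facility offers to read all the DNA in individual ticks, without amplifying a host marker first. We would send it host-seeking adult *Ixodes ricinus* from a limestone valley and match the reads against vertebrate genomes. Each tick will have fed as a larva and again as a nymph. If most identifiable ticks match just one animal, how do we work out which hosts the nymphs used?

First sequence adults fed sheep blood as larvae and chicken blood as nymphs, including recent molts, alongside chicken-only controls.

To see why, let p and q be the chances of detecting the larval and nymphal meals. Assuming different hosts, independent detection and no background, the larval share of single-host results is p(1 − q) / [p(1 − q) + q(1 − p)]. With imperfect detection, this vanishes only when p is zero.

In laboratory-reared, membrane-fed *I. ricinus*, targeted assays find the larval host in some adults. Results differ between labs, so check whether sequencing does too, which would make some of your single matches larval.

Sheep above control levels rules out staging. Equal sheep signals require fixing contamination or read matching and retesting. Frequent chicken without sheep supports nymphal assignment.

A colleague asks, "How much can we trust a pass, and what if we don't get one?"

A pass covers only the assay, hosts and ages tested, and detecting few meals is no pass. Without one, don't correct field counts using laboratory rates. First try collecting nymphs from animals, and report adult matches as larval or nymphal, stage unresolved.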